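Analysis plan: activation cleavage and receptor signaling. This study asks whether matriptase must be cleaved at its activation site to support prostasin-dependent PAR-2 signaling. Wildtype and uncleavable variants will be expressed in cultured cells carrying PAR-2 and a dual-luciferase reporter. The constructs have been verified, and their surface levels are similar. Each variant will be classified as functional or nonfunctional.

Variants will be classified using cotransfected full-length, active, membrane-anchored prostasin, with HAI-1 held constant. Soluble prostasin stimulates wildtype but can leave functional, zymogen-locked matriptase silent, so a wildtype response cannot validate it.

Each variant will be crossed with empty vector, active prostasin and inactive S238A prostasin. Firefly/Renilla ratios will be divided by the matching no-matriptase ratio. Scoring will begin only when uncleavable R614Q signals roughly like wildtype and catalytically dead S805A stays near background. Because evidence for this discrepancy comes from one mutant, parallel soluble-prostasin wells will check whether it extends to the others.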